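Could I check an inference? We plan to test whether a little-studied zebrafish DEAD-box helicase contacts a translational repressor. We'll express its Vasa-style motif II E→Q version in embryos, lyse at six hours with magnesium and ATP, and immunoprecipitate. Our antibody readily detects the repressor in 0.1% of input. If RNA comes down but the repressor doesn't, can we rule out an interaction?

A feeble antibody would be the usual objection, but yours detects a tiny fraction of input. My concern is that one kind of binding is vouching for another, in an altered enzyme. A protein can grip its substrate while adopting a state that its partners bind poorly.

Here, RNA would reassure you while the mutation or the ATP might be costing you the repressor, giving a false negative. DDX43 E→Q holds RNA yet recovers less Argonaute than wild type, though nobody can assume that your helicase does likewise.

Use wild-type bait and split the embryos among three buffers: 1 mM EDTA without magnesium or ATP, which may stall release; 5 mM magnesium; and magnesium plus ATP or AMP-PNP, which some partners require and others cannot tolerate. Compare repressor per unit of bait against a negative control, and return to the mutant only if it does better in that test.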